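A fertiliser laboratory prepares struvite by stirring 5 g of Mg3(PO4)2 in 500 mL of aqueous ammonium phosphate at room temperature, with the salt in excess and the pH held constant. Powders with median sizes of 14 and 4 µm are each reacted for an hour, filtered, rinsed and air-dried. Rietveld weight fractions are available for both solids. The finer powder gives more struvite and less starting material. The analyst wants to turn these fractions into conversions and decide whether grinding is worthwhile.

The calculation follows from what happens to each grain.

1. Establish what limits the reaction. Grains dissolve at their surfaces, and the dissolved magnesium precipitates as hydrates. In a water-free glycerol paste, water must first seep in, and fines apparently obstruct it. Milling can then replace struvite, which has six crystal waters, with dittmarite, which has one, without raising conversion. These grains, however, are stirred in half a litre of solution. There is no packed paste for water to penetrate, so ordinary surface-area reasoning applies.

2. Relate area to size. Spheres of diameter d and density ρ have an area per unit mass of 6/(ρd). Going from 14 to 4 µm gives roughly three and a half times the area, so early dissolution should be faster. Agglomeration or product coatings may reduce the gain.

3. Turn weights into moles. Products gain mass from the solution, which dilutes the residual powder, so its weight fraction alone exaggerates conversion. Divide each fraction w by its molar mass:

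P = w(struvite)/245.4 + w(dittmarite)/155.3 + w(newberyite)/174.3

R = w(residual powder)/262.9

Enter zero for any absent phase.

4. Count the magnesium. Each product contains one magnesium per formula unit, and the starting powder contains three. The total is P + 3R, so conversion is P/(P + 3R). This assumes that little magnesium is amorphous or lost in the filtrate, which an internal standard and a filtrate assay can check.

5. Compare the powders. Calculate conversion for replicate batches at the same reaction time. Replacing the numerator with the moles of struvite alone gives the struvite yield.

The straightforward reading is appropriate here: the finer powder makes more struvite within the hour. Adopt it if the gain exceeds the scatter between batches and saves enough reactor time to pay for the grinding.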